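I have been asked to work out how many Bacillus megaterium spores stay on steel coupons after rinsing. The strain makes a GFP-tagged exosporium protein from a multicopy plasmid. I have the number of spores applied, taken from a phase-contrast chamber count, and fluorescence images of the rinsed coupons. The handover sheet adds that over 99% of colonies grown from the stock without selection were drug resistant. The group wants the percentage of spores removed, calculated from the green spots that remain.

The applied count includes every spore, whereas the coupon count includes only those lit by a plasmid-borne fusion. Such strains can yield many dark spores despite excellent retention, because resistance says nothing about expression, maturation or attachment of the tag. I would be counting dark survivors as washed away.

I need the labeled fraction of this very stock. I will pick a few hundred spores in brightfield, score them against untagged spores, and calculate p = fluorescent/n, with standard error sqrt(p(1 − p)/n). Then the fraction removed is 1 − G/(pN), where G is the green count scaled to the whole coupon and N is the number applied.

This assumes that bright and dark spores stick equally and that rinsing leaves the tag detectable, and I know neither. For the final measurements I want a single-copy fusion at the amylase locus, which should be dimmer but label over 90%. That figure comes from one species' exosporium proteins, so I will measure p again, in independent preparations, and check visibility on steel.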